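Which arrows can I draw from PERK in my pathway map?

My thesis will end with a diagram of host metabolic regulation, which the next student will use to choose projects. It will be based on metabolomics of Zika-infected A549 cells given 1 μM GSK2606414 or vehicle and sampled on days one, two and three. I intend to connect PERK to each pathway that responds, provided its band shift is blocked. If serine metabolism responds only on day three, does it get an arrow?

Blot phosphorylated and total IRE1α alongside PERK for each sampling day, and draw arrows from PERK alone only for days when PERK is blocked and IRE1α is spared.

In Zika-infected A549 cells, this dose blocks PERK throughout your time course and also partially lowers IRE1α phosphorylation on days two and three. Your band shift would look convincing on all three days, yet a late serine change could come from either sensor or both. The next student could end up pursuing the wrong branch.

Collect lysates beside the metabolite extracts, with DMSO and mock-infected controls for each day. From low exposures, calculate phospho-IRE1α over total IRE1α, scale it to that day's DMSO mock, and compare drug with vehicle over three independent repeats. ATF4 and spliced XBP1 are no substitute, because both fade late in these infections without any drug.

Expect only day one to qualify for PERK arrows. Connect a day-three serine response to a separate box labeled "GSK2606414, lowering both PERK and IRE1α phosphorylation."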